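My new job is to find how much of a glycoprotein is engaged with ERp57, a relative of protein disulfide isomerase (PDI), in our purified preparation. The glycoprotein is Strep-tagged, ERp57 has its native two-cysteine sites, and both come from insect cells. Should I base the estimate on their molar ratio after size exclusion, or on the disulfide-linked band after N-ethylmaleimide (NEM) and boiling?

The second route assumes that nothing rearranges between preparation and readout. But components that can still react will shift a sample away from its original state. Purified single ribosomes from some bacteria turn up as pairs under the microscope, probably because they find partners after being separated.

My drift would run from pairs to singles, since each site's resolving cysteine can cleave the link made by its neighbour. In PDI that cysteine seems to be sheltered from NEM until unfolding, and most linkage can vanish however long the blocking. If ERp57 behaves likewise, I'd wrongly call most of the glycoprotein free.

I'll use the ratio, measured on a reducing gel. That gives association only, so for covalency I'll also run wild type beside separate alanine mutants of each resolving cysteine, all given 20 mM NEM for ten minutes. A near 1:1 ratio, a weak wild-type band and a strong comigrating mutant band would point to cleavage during handling. The wild-type percentage goes into my notebook as "at least".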